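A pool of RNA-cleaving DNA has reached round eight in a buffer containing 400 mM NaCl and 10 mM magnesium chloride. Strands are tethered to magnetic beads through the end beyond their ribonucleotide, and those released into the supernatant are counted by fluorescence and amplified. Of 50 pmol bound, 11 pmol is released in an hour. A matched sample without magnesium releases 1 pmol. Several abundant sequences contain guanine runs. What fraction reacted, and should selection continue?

Discounting this signal because of the guanine runs and high salt would throw away a promising pool. That combination misleads when product is identified by its position in a urea gel, where salt-stabilized, intact strands can travel as fast as shorter ones. Here strands are collected by release from beads. Compactness offers no mobility advantage, so the ordinary release calculation applies.

Let N be the amount initially bound and B the amount that comes off in the blank through leakage and background breakage. That leaves N − B available for magnesium-dependent release. If a fraction f of those strands cuts its tether, the supernatant contains S = B + f(N − B).

Rearranging gives f = (S − B)/(N − B). With these measurements, f = (11 − 1)/(50 − 1), or about 20% in one hour. This assumes the usual matched washing and fluorescence calibration for sample and blank.

Report about 20% magnesium-dependent release, amplify the supernatant, and proceed to round nine. There is no reason to add a desalting and hot-loading workup or to restart the selection.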